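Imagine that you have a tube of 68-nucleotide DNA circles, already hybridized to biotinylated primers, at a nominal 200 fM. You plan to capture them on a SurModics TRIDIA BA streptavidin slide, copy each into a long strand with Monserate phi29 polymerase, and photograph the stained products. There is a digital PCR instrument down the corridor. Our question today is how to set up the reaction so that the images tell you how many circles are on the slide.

The usual approach is to amplify in ordinary buffer and call every spot a circle. But on this flat surface, the products can spread into faint, uneven shapes with several intensity peaks. Your software then misses some and divides others.

The most important thing you can do is put 15% PEG 4000 in the amplification mix. You get more spots, they are brighter and rounder, and with these materials you get about one per captured circle. PEG may keep the DNA from sticking so that it coils, or crowding may condense it or help the polymerase bind. We don't know which. Leave out compaction oligonucleotides, because although they shrink the products, they can give far fewer spots.

Start by capturing the primed circles from 40 µl of 5 mM Tris at pH 7.5, 0.5 mM EDTA, 0.05% Tween 20 and 1 M NaCl, for two hours at 37 °C. Expect about half to be lost. Drying the sample down would save time, but you would recover far fewer.

Next, amplify for two hours at 37 °C in 40 µl of phi29 buffer with 15% PEG 4000, 0.25 mM dNTPs and 8 units of polymerase. Give a neighboring well the same mix without PEG. That control matters especially if you ever change slides or reaction mix, since the benefit may not carry over.

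Then stain, image and count, using identical settings and looking at the raw pictures. Your 200 fM is comfortably within the working range, which runs from roughly 1 fM to 10 pM, where spots begin to merge.

Finally, run a dilution series. A straight line alone won't do, because missing a fixed fraction also gives a straight line. Estimate capture as input minus unbound circles, using digital PCR across the ligation junction. Ligation losses need their own calibration. When total spots agree with captured circles, report your count as absolute.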